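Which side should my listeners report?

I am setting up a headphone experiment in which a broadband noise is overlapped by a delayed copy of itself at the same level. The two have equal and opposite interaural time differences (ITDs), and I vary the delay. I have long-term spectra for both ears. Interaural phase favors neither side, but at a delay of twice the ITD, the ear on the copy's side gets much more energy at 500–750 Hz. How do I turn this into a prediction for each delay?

Best answer: Going by that band would put the image on the lagging side in a condition where you should expect mostly leading-side reports. Adding a delayed copy cuts regularly spaced notches into each ear's spectrum, and your band sits near one of them. Other bands favor the opposite ear, and level differences that alternate like this seem to have little net pull.

Start with the whole spectrum. With delay D and ITD magnitude T in seconds, plot the gains 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the lag-side ear against frequency f. At D = T, the lag-side ear is never weaker, so predict the lag. At longer delays, where the advantage swaps between ears, predict the lead.

Your neutral phase also conceals a cue. Within each cochlear band, the noise swells and fades. Momentary ITDs tend to point to the lead during swells and to the lag during fades, and listeners plausibly emphasize the swells. Estimate that bias as follows.

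1. Add both sounds at each ear and apply gammatone filters from 0.2 to 1.5 kHz.
2. Take Hilbert envelopes and phases. Divide the interaural phase difference by 2πf for instantaneous ITD.
3. For each ear and band, convert the envelope derivative to z using its mean and standard deviation during the overlap.
4. Compute 1/(1+exp(−z)) and multiply the two ears' weights.
5. Build weighted ITD histograms over the entire stimulus, average across bands and about 100 noise tokens, and read their shift and skew.

The unweighted overlap histogram should center near zero, and weighting should not move it for independent noises. Give listeners independent noises too, and subtract those responses from identical-noise responses to estimate the overlap's contribution. Expect it to grow with duration and vanish by delays of about 16 ms. Offer a two-image response beyond roughly 4 ms.

The mechanism is unproven and the behavioral evidence covers only T = 0.25 ms, so pilot other ITDs and delays near the reversal.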